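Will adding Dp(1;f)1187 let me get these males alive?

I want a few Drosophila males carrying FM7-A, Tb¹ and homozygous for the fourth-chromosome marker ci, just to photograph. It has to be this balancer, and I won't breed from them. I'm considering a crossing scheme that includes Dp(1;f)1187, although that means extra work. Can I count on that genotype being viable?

Yes, the duplication restores viability. This balancer occurs as an X;4 translocation, with essential X-tip genes on an unmarked fourth chromosome. Making ci homozygous excludes that fourth, so the males die unless the tip comes from elsewhere. Dp(1;f)1187 (BDSC 3940) supplies it, though it doesn't return the balancer's rDNA. Fertility isn't established, but you don't need it. Yield isn't established either, so don't calculate your numbers from Mendelian ratios. Cross the duplication in, track it as a separate chromosome, and size your collection from a pilot with the sexes counted separately.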